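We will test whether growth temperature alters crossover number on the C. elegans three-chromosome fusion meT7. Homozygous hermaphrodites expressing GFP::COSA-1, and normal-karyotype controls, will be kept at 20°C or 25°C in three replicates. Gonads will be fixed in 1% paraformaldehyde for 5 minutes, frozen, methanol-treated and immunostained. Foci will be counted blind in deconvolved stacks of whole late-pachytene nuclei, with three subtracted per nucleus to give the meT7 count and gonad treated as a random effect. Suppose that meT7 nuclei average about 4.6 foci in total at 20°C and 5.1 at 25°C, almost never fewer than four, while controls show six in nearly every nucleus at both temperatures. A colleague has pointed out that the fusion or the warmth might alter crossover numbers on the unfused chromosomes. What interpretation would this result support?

The informative detail is that controls show six foci in nearly every nucleus at both temperatures. Each normal-length chromosome pair therefore receives one crossover, and 25°C does not loosen that control or noticeably alter focus detection. The floor of four in meT7 nuclei likewise fits one crossover on each of four pairs.

For the subtraction to create the difference, the three unfused pairs would have to gain an extra crossover in about half of nuclei, only in the fusion strain and only when warm. Defective pairing can raise crossovers elsewhere, but homozygous meT7 has a matching partner and synapses, so that trigger is not expected. Its roughly threefold length, by contrast, gives it room for additional crossovers despite interference. Subtracting three is therefore reasonable.

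Provided the difference is consistent across replicates in the mixed model, we will conclude that meT7 averages about 1.6 COSA-1-marked crossovers at 20°C and 2.1 at 25°C. This increase of roughly 30% is consistent with interference acting less effectively along the fusion at the higher temperature.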